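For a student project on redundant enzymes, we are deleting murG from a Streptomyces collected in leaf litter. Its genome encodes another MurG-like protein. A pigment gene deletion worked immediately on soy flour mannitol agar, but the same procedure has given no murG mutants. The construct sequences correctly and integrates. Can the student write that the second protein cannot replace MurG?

Not yet. Your control shows that the genetics works, but it cannot show that a newly formed wall mutant survives on that agar. In Kitasatospora viridifaciens, murG mutants can need high-sucrose medium for recovery and then grow normally without it.

Try L-phase medium (LPMA). Autoclave 20% sucrose, 0.5% each of glucose, yeast extract and peptone, 0.01% magnesium sulfate heptahydrate and 0.75% agar, then add 25 mM magnesium chloride and 5% horse serum.

Mate on your usual agar if necessary, but select on LPMA at 30°C, using nalidixic acid against the donor. Keep plates for two weeks. Above all, do the restreaking and backbone-loss screen on LPMA, because that is when the gene is lost. Confirm its absence by sensitive PCR, then return mutants promptly to routine agar and look for hyphae.

Evidence is limited to that one gene and species, and the mechanism is unknown. Run both media side by side, including your pigment control. If your second protein is not a functional substitute, sucrose will not give you a walled mutant.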